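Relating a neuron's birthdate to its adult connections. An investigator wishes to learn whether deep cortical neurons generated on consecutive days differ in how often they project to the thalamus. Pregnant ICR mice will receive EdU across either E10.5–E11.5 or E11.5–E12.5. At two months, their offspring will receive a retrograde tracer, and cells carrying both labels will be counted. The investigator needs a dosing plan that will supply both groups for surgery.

Set each group's schedule by what its pups can survive, and assess labeling afterward. At 15 mg/kg per injection, give the earlier group six injections four hours apart, breeding extra to cover about 40% loss. Give the later group only four, six hours apart. Matching the groups at four-hour intervals seems more rigorous, but tolerance appears to depend on stage, and stillbirth and abandonment could leave almost no later animals to trace. Four doses still label about five times as many subplate neurons as one. Their survival rate is uncertain, so rear pilot litters before booking surgery.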